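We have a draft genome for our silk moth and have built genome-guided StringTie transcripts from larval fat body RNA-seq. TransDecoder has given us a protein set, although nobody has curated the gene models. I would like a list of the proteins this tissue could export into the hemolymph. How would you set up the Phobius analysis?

Most people keep only the initial signal peptide calls, which loses proteins that TransDecoder has started too early. Their extra residues can make Phobius label a signal peptide as transmembrane, and mapping to a genome does not verify start codons. Plan on two rounds. After the first, take proteins showing an N-terminal helix without a signal peptide, and restart each at the methionine most closely preceding that helix. Submit these to Phobius again, adding those that now show a signal peptide. Compare their starts with homologs, since shortened membrane anchors can mislead.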